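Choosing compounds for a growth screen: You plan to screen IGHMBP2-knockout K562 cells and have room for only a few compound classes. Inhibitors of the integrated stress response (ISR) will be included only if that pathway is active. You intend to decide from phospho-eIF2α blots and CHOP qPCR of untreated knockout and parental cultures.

Blots and qPCR could eliminate these compounds prematurely, since both stay flat in these knockouts while ATF4 translation readouts rise modestly. Before trimming the panel, measure an ATF4 upstream open reading frame reporter by flow cytometry, dividing its mApple signal by constitutive EGFP. Inspect both colors, because EGFP loss inflates the ratio. Test the inhibitor ISRIB on parental and knockout cells alike, and separately restore IGHMBP2. If both interventions significantly shrink the knockout's excess, the result fits a mild ISR without proving extra phosphorylation. In that case, keep the inhibitors.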